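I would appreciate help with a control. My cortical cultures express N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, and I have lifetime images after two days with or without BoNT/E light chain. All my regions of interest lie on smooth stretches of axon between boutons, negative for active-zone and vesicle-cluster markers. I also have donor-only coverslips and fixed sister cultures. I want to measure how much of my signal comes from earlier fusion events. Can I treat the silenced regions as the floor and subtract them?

Yes, that subtraction suits your data. It goes wrong in boutons, where the two uncleaved SNAREs stay associated after silencing, probably with help from the active zone, and leave roughly 15% of donor bound. Your regions are all on shafts, away from active zones and docked vesicles. The signal there comes from post-fusion cis complexes, which nearly vanish after a day or two without exocytosis.

1. Pool photons within each of your existing regions and fit two exponentials, with lifetimes near 0.5 and 3.5 ns. Process all conditions identically.
2. If the fit does not already account for incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where T is the interval between pulses and τ is that component's lifetime. Divide the fast amplitude by the sum of both to obtain the bound fraction, A1.
3. Compare axons with similar, near-endogenous Venus-VAMP2 expression, calibrated by immunostaining. A1 increases roughly in proportion to acceptor, so unequal expression could imitate a treatment effect.
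4. Stain the sister cultures with an antibody that distinguishes intact from cleaved SNAP-25, to confirm loss of the substrate.
5. Compare treated shafts with the donor-only coverslips. They should be close. Untreated shafts should be clearly higher, around a fifth of donor bound, although you should establish that value in your own cultures.
6. Calculate A1(untreated shaft) − A1(treated shaft) for each culture preparation. Report the mean and its uncertainty across preparations as the fusion-dependent cis signal.

If treated shafts stay well above background, the ordinary suspects apply, namely incomplete cleavage, too little time for clearance, or crowding from overexpression. A syntaxin/syntaxin pair tests the last of these and should give negligible binding. Otherwise, go ahead with the silenced regions as your floor.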